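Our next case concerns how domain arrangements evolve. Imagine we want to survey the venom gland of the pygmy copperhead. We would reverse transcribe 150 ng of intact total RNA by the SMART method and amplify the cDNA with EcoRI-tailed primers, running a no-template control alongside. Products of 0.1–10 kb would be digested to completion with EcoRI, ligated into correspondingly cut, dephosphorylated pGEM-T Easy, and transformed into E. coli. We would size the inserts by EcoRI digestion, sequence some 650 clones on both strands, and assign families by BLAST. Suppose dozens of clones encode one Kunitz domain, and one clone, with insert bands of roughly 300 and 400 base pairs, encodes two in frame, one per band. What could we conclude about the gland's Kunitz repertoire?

We could conclude that the gland transcribes single-domain Kunitz proteins, provided those clones run from signal peptide to stop codon, but we could not claim a two-domain form. The odd clone is most likely two cDNA fragments joined during ligation.

The clue is its pair of insert bands, which places an EcoRI site between the domains. We digested the cDNA to completion before cloning, so any natural site there would already have been cut. The site in our clone must therefore have formed when two EcoRI ends met in the ligation. Dephosphorylating the vector stops it closing on itself, but the inserts keep their phosphates and can join one another.

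Could the two halves of a real transcript have found each other again? They would be competing with every other fragment in the tube, including abundant single-domain Kunitz cDNAs. Among 650 clones, one chance pairing from such a common family is unsurprising. The shared reading frame offers little reassurance, since fragments cut within coding sequence will often join in frame, especially if related cDNAs are cut at the same site.

We should compare each half with our single-domain clones and inspect the junction for primer sequence. To test for a real tandem transcript, we would run RT-PCR across the junction using fresh, undigested cDNA and sequence any product. Without that support, this clone tells us nothing about how domain arrangements evolve.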